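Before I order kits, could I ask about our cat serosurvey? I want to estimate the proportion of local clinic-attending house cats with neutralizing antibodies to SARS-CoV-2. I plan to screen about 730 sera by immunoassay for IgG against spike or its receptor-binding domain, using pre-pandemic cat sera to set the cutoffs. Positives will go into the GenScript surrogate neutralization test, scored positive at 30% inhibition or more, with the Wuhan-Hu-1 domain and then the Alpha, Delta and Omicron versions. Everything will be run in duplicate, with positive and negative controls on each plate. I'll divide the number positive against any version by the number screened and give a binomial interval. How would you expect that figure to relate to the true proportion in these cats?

I'd expect your figure to be close to the true proportion, and probably a little low if it is off at all.

The thing I'd ask myself is whether blocking ACE2 binding on a plate is a fair stand-in for blocking entry into cells. To inflate your estimate, a fair number of cats would need antibodies that interrupt that binding yet fail to neutralize. But receptor binding is the step the virus needs, and most neutralizing activity after infection is directed at that domain. The assay also doesn't depend on a species-specific secondary antibody, so it suits cat serum. And each positive must first have passed an IgG screen calibrated on pre-pandemic cats, which leaves little room for nonspecific inhibition to add cases.

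Going the other way, you could miss a cat that neutralizes only through other parts of spike, or one whose titre has waned to near either cutoff. Responses are polyclonal, so the first should be unusual, and the second affects only borderline animals. Including the variant domains helps to catch cats whose antibodies recognize Wuhan-Hu-1 poorly.

Dividing by everyone screened is right, since screen-negative cats are very unlikely to have substantial neutralizing activity. If, say, 22 of 730 were positive, you'd have 3.0% with a 95% interval of roughly 1.9 to 4.5%, and a few misclassified cats would sit well inside that. I'd go ahead and order the kits.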